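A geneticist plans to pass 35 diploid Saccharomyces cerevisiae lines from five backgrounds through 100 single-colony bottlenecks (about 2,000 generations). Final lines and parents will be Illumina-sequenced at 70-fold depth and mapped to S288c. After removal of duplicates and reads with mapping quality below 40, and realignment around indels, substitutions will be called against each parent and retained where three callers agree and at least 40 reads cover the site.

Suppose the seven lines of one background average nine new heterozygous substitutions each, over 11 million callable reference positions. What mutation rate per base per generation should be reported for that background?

Single-colony bottlenecks let mutations accumulate with little selection, so their number reflects the mutation rate. A new substitution in a diploid arises on one of two homologues and is then carried by the cells of the final clone, appearing in about half the reads at that site.

This makes real mutations easy to distinguish from sequencing errors. At 40 to 70 reads, a heterozygous variant has roughly 20 to 35 supporting reads, whereas random errors usually give one or two. Misalignment can produce stronger false signals, particularly in a background that differs from S288c, but these would also appear in the parent and be subtracted. The mapping quality filter, indel realignment and agreement among three callers remove most of what remains. False calls are therefore unlikely to contribute appreciably, and the nine substitutions per line can be used as they stand.

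Each callable reference position is present twice, giving 22 million bases at risk per line. The rate is 9 ÷ (2 × 11,000,000 × 2,000), or 2.05 × 10⁻¹⁰. The seven lines contribute 63 mutations in total, so Poisson sampling gives an approximate 95% interval of 1.6 to 2.6 × 10⁻¹⁰.

The reported rate should be **about 2.0 × 10⁻¹⁰ substitutions per base per generation**.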